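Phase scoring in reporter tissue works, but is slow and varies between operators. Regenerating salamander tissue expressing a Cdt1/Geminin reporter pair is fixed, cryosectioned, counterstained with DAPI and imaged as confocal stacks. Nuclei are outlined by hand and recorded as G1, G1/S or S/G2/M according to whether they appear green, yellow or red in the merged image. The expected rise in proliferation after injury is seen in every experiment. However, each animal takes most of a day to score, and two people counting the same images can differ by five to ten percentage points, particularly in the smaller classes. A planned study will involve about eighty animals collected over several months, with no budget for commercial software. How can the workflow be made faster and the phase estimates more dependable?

Replace hand outlining with automated segmentation, and classify nuclei by measured intensity. Judging color in a merge is probably the main source of disagreement, because yellow depends on display settings.

1. Standardize fixation, section thickness and imaging, with sequential channels and no saturation. Include a section from a reference block in each session to track drift, and spread experimental groups across batches.
2. Segment on DAPI with Cellpose or StarDist, both free, so that reporter brightness does not bias detection. Cellpose handles irregular nuclei and stacks well, while StarDist in QuPath or Fiji is easier for single planes. Avoid maximum projections, which merge overlapping nuclei into false double positives.
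3. Measure background-subtracted mean intensity for both reporters in each nucleus.
4. Plot the two on log axes and set thresholds using reporter-negative tissue and clearly single-positive nuclei. Keep a fourth, double-negative class, and apply the same rule throughout. Score mitoses separately by chromatin, and report double positives as "G1/S or G2/M", since in axolotl the Cdt1 reporter can return before division. This may not hold for your line or tissue, so check whether mitoses carry both colors.
5. Validate against ten or so fields scored by two people, including crowded regenerate. If segmentation is poor, correct those masks and fine-tune the model. Check the phase assignments with an EdU pulse of 8 to 24 hours, long enough to label mitoses but few green-only nuclei. Unlabeled double positives are G1/S and labeled ones G2/M, a split that can vary between conditions.
6. Freeze the pipeline, run it in batches and inspect overlays blind, treating the animal as the replicate.

Count about 1,000 nuclei per animal, which gives a 5% class a sampling error of roughly 0.7 points. Expect a week or two of setup using existing images, then minutes of checking per animal.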